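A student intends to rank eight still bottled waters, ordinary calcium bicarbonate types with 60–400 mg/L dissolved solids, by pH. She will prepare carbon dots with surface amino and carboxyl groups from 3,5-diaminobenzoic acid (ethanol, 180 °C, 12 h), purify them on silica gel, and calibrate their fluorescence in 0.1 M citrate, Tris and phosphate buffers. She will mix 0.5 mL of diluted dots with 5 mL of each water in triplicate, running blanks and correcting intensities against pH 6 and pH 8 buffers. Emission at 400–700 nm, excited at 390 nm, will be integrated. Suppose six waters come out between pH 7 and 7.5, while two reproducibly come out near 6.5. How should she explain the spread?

In calcium bicarbonate water, pH depends mainly on the ratio of bicarbonate to dissolved carbon dioxide. With an apparent pKa near 6.35, that ratio is roughly 1.4 at pH 6.5 and 4 to 14 at pH 7 to 7.5. A lightly mineralised water containing 0.7 mM bicarbonate needs only about 20 mg/L of carbon dioxide to reach 6.5, which is plausible for a still groundwater.

One concern is that the dots' own acidic groups could set the pH of a weakly buffered sample. Moving even that dilute water from 7.3 to 6.5 would take roughly 0.2 to 0.3 mM acid. Purified dots at an assumed 10 mg/L would supply at most a few tens of micromolar, so this is unlikely unless they are used at unusually high concentration.

A second concern is that the calibration buffers are much saltier than the waters, and contain no calcium. Charge screening and calcium binding can alter the dots' apparent pKa, and the correction buffers would not reveal this. An offset of a few tenths is credible. However, all eight waters have similar chemistry and ionic strengths of only a few millimolar, so much of that offset should be shared. It could reorder close neighbours, but is less likely to separate two waters by 0.5 to 1 unit. Such waters also normally contain too little iron, copper or coloured matter to quench strongly.

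The likeliest explanation is that the two waters really are more acidic, having more dissolved carbon dioxide relative to bicarbonate because of their source geology or bottling. She can rank them lowest, treat small differences among the other six as ties, and describe the absolute values as approximate. Label bicarbonate values and an electrode reading on freshly opened bottles would help support that explanation.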